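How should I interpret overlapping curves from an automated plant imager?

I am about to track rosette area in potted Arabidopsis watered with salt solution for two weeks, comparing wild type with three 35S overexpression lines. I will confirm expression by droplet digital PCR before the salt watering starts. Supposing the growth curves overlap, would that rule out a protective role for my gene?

Overlapping curves alone would not rule it out. On salt plates, Arabidopsis can lose much of a 35S transgene's transcript, likely concealing protection, so check your pots too.

During imaging, harvest spare salted and unsalted plants, with three biological replicates per line. Divide transgene copies by the geometric mean of salt-stable reference copies. Then divide the salted value by the unsalted value, where a ratio near one means expression held. A drop across lines beyond replicate variation makes the overlap inconclusive. Reject a protective role only if the transcript persists.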